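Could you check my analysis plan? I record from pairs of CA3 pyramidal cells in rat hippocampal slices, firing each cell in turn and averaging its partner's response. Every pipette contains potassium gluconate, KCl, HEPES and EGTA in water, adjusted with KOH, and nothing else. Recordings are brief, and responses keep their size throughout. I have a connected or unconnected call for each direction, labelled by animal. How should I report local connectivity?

Divide the connections by the tested directions, counting two directions for a pair tested both ways. Obtain an interval by resampling whole animals.

This fraction can be several times too low in rat CA3 when pipettes contain ATP and GTP, possibly because solution spilled during the approach suppresses transmission. That would call for a comparison with nucleotide-free pipettes. Your recipe contains neither nucleotide, so there is none to spill, and your steady responses argue against rundown. Go ahead and report the fraction as your slice connectivity estimate, stating the solution and cell spacing.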